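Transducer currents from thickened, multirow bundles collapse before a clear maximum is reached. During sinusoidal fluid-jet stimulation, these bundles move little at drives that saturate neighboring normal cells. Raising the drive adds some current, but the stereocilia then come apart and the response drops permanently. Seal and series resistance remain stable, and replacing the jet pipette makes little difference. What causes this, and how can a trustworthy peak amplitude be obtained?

The likeliest cause is that these bundles are too stiff for a sine alone. A jet applies force, so a thick bundle moves less, and the flow needed to saturate it tears its links first. The permanent drop is damage, and the largest preceding current is only a lower bound. Try a safe sine with an excitatory offset, which may recruit understimulated rows without splitting them.

1. Hold near -80 mV, bring the jet to about 5 µm, and match its opening to the bundle width. Stay below the drive that separates rows.

2. Give two identical bursts with a step toward the tallest row between them. As starting points, try five cycles at 50 Hz and a 100 ms step at a quarter of the sine's peak drive. Increase the step cautiously until the second response stops growing.

3. Report both peak-to-peak currents and their second-to-first ratio, taking the largest reproducible current as your estimate. A ratio above one suggests the sine alone missed current, near one with flattened peaks supports saturation, and below one suggests adaptation, rundown or damage.

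4. Check that the gain disappears without the step, and that a repeated small stimulus is within about 10% of its original response. Discard sweeps after any splitting.

5. Record controls the same way. Move well along the epithelium between cells, since strong flow damages neighbors.

An offset may not recruit every channel. If saturation remains doubtful, try single brief jet pulses or a piezo-driven glass probe, fire-polished to fit the tallest row and placed without biasing it. Apply 5 to 10 ms steps about a second apart, from roughly -0.3 µm toward 1 to 1.5 µm in 0.1 µm increments, filtered below the probe's resonance. Measure from the channels-closed level to the early peak, and accept a maximum when three successive steps agree within about 5% while video shows the bundle still moving farther.

Weak links between stereocilia may also contribute. If bundles split under the probe at displacements that controls tolerate, cohesion is probably defective too. Use a broader probe and only a few large steps per fresh cell. Conversely, a low but repeatable plateau with all rows moving and no gain from an offset indicates a real reduction in transduction.

Where no plateau is attainable, report lower bounds and the fraction of cells affected, rather than a maximum extrapolated from a Boltzmann fit.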